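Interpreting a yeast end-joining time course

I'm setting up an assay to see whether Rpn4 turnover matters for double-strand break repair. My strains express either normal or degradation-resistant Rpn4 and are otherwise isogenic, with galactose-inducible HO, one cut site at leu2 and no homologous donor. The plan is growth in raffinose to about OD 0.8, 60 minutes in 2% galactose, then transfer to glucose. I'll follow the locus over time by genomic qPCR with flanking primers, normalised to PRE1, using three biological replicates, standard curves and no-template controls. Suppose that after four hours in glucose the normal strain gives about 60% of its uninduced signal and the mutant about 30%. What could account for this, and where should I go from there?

A cell grown in raffinose is free of glucose repression, so galactose induces HO promptly and most sites are usually cut within the hour. Glucose stops transcription, the unstable nuclease disappears, and the cell either rejoins its ends or resects them and arrests. Flanking primers count both rejoined and never-cut sites.

Unequal cutting could therefore mimic unequal repair. However, at a rough 80 to 90% cutting, recovery to 60% means about half the lost signal returns. A mutant recovering equally well would reach about 50% even if completely cut. Cutting alone would require the normal strain to be cut below roughly 60% and the mutant far more, which is unlikely in isogenic strains induced alike.

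Intact cells also divide while broken ones remain arrested, raising the signal relative to PRE1. Four hours allows roughly one or two doublings, enough to magnify smaller cutting or growth differences, so these percentages are not literal repair fractions. The earlier points in the planned time course will show whether the curves start together and separate before much division.

The likeliest reading is that stabilised Rpn4 impairs end joining. Recovery should be plotted from each strain's post-induction minimum, with sampling at the glucose transfer and growth recorded alongside. Next come linearised plasmid rejoining, which is independent of HO induction, and survival after the HO pulse, with a yku70 or dnl4 deletion defining the no-joining baseline. If those agree, expression of end-joining genes and Ku recruitment to the break are sensible mechanistic leads.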